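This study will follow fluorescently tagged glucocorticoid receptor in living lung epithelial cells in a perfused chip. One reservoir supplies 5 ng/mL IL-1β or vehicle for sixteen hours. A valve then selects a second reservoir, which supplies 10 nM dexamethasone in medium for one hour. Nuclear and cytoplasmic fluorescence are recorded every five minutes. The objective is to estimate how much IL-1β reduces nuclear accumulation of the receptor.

The natural first analysis would compare cytokine-pretreated channels with vehicle-pretreated channels. However, switching reservoirs flushes out IL-1β just as steroid arrives. Because inhibition appears to require prior exposure and continuing signaling, that comparison tests persistence and could miss the effect.

We will therefore add a reservoir containing both steroid and IL-1β. Steroid-treated channels will receive cytokine before the switch, after it, throughout, or never, with identical flow and valve changes. Vehicle and cytokine-only channels will serve as controls.

The primary outcome will be nuclear fluorescence at sixty minutes under continuous exposure, as a percentage of steroid alone. Across independent runs, we will also estimate (throughout − before only) − (after only − never), with negative values indicating more than additive inhibition. Cytoplasmic and total fluorescence will be reported separately.

Planning values are 70% for continuous exposure and 100% after washout. They derive from one cell line and will be checked with the tagged receptor. A null washout result will be interpreted only if continuous exposure inhibits, and will be reported with its confidence interval.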